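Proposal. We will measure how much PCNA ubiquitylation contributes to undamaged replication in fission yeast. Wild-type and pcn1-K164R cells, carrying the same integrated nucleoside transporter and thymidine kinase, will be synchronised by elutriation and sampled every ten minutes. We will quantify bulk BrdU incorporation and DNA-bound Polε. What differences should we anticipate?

Review. Unequal labelling capacity is the obvious concern, but both strains have the same uptake machinery. My concern is that one altered residue stands for one missing function. A residue can serve several purposes, and their combined loss gets charged to the intended one. Prolines introduced to stop a herpes surface protein collapsing also cost it its native shape, probably because both forms need the same straight helix.

Here the arginine is meant to block ubiquitin, but may also weaken the clamp. I anticipate slower incorporation and less bound Polε, and you would overstate ubiquitylation's role. Deleting the ubiquitin ligase Rad18 leaves bulk progression nearly normal, and neither that deletion nor loss of the SUMO ligase Pli1 detectably lowers Polε. K164R is probably partly defective, for unknown reasons.

Other groups' findings are mixed, so test this by adding rad18Δ, pli1Δ and rad18Δ K164R. Credit ubiquitylation only with defects that rad18Δ and K164R share and that are no worse in the double mutant. Then build the aim around rad18Δ, looking for lagging late regions, reduced PCNA loading and extra single-stranded gaps.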